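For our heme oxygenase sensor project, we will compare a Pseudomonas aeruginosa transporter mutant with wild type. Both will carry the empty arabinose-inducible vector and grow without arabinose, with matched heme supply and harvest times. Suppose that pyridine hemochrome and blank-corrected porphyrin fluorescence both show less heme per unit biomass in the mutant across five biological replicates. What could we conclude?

Uninduced cultures in a sensor project raise the question of whether the means of measurement has changed the subject. That happens with urethane anaesthesia, which slows the very rhythm being recorded from a degenerating mouse retina. A heme-consuming sensor can even reverse a difference between genotypes without inducer, possibly through leaky expression.

For that to happen, however, the cells must carry the sensor gene. Yours have only the empty vector, so there is no sensor oxygenase to leak. This is the comparison that estimates the deletion's own effect.

You could conclude that the deletion lowers cellular heme under these growth conditions. Run it as planned, and report the mutant-to-wild-type ratio from each assay with a confidence interval from the biological replicates.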